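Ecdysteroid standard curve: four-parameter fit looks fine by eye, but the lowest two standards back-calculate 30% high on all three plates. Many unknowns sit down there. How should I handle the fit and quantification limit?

Treat this as real bias, and for now set your lower quantification limit at the lowest standard that passes, probably the third. The usual criteria are recovery within 20% and CV below 20%, relaxed to 25% at the limit. You may recover the lower range by refitting, so work through these in order.

1. Check the fit first. Assuming a competitive assay, low standards sit near the upper plateau, where a slight misfit becomes a large concentration error. Include the zero standard, let the plateaus float, and try a five-parameter fit for asymmetry. Base any weighting on replicate variance across plates, since 1/y² favors the high-concentration end in a competitive assay. Choose by back-calculated recovery rather than R², and use the same model throughout.

2. If the bias survives, suspect the dilutions, especially if all three plates shared one series. Prepare the low standards independently from an intermediate stock, with fresh tips and volumes of at least 20 µL. Run old and new side by side. If only the old ones read high, preparation was the problem.

3. If both read high, check the zero wells and plate position. Zeros and standards need identical buffer and residual methanol. Put zeros at both ends of the plate to reveal timing drift or edge effects.

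Confirm the limit with independently prepared spikes in blank extract at the lowest three levels, using about five replicates on each of three runs. If the bottom two still fail, keep them only as anchor points, provided they help the fit above them.

Report unknowns under the limit as below quantification. Don't correct them by 30%, drop them or set them to zero, and use a censored analysis if you must compare groups now. With so many down there, the best fix is to pool more material or redissolve dried extracts in a quarter of the volume, aiming for 20 to 80% of maximum binding. Check two dilutions, because concentrating also increases matrix interference.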